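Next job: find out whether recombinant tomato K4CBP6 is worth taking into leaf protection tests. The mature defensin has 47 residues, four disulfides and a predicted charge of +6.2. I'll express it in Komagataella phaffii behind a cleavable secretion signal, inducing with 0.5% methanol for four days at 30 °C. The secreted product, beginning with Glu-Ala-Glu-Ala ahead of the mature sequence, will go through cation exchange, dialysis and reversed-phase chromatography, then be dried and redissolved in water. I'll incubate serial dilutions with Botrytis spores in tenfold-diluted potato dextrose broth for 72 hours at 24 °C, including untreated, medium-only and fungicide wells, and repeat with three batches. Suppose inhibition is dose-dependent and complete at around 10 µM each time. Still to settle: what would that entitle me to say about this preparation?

I am using an assay well suited to small, cationic, disulfide-stabilised peptides, which needs them to stay soluble and reach germinating spores. A defensin fits that description, but my version carries Glu-Ala-Glu-Ala, which lowers its predicted charge to about +4.2. That, or some misfolding, could reduce potency. Neither would plausibly manufacture the inhibition, so the extension mainly determines what I should call the product.

Could something carried through purification be responsible? Cation exchange, dialysis and reversed-phase chromatography should remove methanol and most yeast products, and drying removes the solvent. If I use trifluoroacetic acid, the remaining counterion would be roughly 0.1 mM at 10 µM peptide, which is very unlikely to stop Botrytis. A potent contaminant following the peptide through every step is also a poor explanation.

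The assay does rely on low ionic strength. Tenfold-diluted broth favours electrostatic binding, and salts, particularly calcium and magnesium, can weaken defensins severalfold or more. That limits how far I can transfer the concentration to a leaf, but the activity in this medium is still real.

With the controls behaving, I could say that this preparation of Glu-Ala-Glu-Ala-extended K4CBP6 reproducibly inhibits Botrytis growth from spores in vitro, completely at about 10 µM (roughly 55 µg/ml) over 72 hours in dilute broth. That is enough to justify leaf protection tests, using doses at and well above that level. I would not yet claim that it kills spores, matches the native peptide's potency or protects plants.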